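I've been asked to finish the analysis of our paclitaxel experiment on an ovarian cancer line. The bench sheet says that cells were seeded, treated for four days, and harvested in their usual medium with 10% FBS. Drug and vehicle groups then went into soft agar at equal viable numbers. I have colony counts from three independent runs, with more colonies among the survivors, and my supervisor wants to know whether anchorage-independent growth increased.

Is vehicle a fair baseline? I would doubt it if the cells had spent their last few days in reduced serum, which can depress later colony formation even in serum-rich agar. Then I would need untreated cells from full serum as well. But these were in 10% FBS all along, so my vehicle group is already both the matched control and the full-serum control.

I'll do the ordinary analysis. I'll divide colonies by viable cells plated, subtract vehicle from paclitaxel for each run, and report the mean difference with its uncertainty.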